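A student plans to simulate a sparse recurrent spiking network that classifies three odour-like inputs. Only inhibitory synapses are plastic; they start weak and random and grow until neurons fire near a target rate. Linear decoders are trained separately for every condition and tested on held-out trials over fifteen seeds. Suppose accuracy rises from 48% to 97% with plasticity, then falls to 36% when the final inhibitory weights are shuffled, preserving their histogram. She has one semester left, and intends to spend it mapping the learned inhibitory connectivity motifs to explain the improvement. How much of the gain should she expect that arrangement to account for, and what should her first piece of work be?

Does the shuffle show that motifs produce the gain? I don't think so. It lands below the starting accuracy, so it may be causing damage of its own. Could the decoder or chance be responsible? Retraining, held-out trials and fifteen seeds make both unlikely.

What is each neuron doing during learning? It is adjusting its own inhibition. A strongly driven cell fires too much and acquires more, while a weakly driven cell acquires little. Its output also changes what its neighbours need. So I expect the final weights mainly to record how much inhibition each cell required.

What happens when I shuffle them across the network? The histogram survives, but each cell gets the wrong total. With sparse connections, those errors average out poorly. Some cells fall silent, and others fire hard and drive their neighbours. That could give 36% without any special motif having existed. The initial 48% could simply reflect too little inhibition overall.

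Can I separate these explanations cheaply? Yes, with frozen weights and retrained decoders on the same seeds. I would give every inhibitory synapse one common weight, tuned to match the learned mean firing rate. That tests the overall amount. I would also shuffle weights only among each neuron's incoming inhibitory synapses. That keeps its total while scrambling which partners supply it.

I expect fine arrangement to explain little of the 49 point gain, and possibly none. I am fairly confident of that, but less sure whether uniform inhibition will suffice or each cell needs its own total. Her first work should be those two controls. If either approaches 97%, she should spend the semester on how rate regulation improves classification. Motif mapping is worth starting only if both leave a substantial, consistent gap.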